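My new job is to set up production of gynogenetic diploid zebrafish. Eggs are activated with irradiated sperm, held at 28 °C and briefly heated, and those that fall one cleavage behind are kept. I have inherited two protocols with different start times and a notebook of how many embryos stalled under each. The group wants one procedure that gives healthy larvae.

A stall indicates that the genome has probably doubled, but later health depends on the stage that was heated. Most cleanly stalled embryos can still be abnormal or dead a day later, so the notebook cannot settle this.

The customary starts, near 13 and 22 minutes, catch converging pronuclei and early mitosis. I want the roughly two-minute gap after fusion and before prophase. My default will be 42 °C for two minutes, starting at 18 minutes.

Our embryos may run slightly fast or slow. I will fertilize in vitro, fix unheated samples every two minutes from 10 to 30, and stain DNA, α-tubulin and γ-tubulin to see when fusion ends. Then I will shock siblings from several clutches at two-minute steps around that point, including both inherited times. Wider steps could skip the peak.

I will keep clean one-cell and two-cell stalls, count normal embryos at one day, and count swim bladders at five to seven days. Spreads should show 50 chromosomes, and the paternal marker should be absent. Better yield per egg is unproven, so I will also divide healthy larvae by all eggs treated.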